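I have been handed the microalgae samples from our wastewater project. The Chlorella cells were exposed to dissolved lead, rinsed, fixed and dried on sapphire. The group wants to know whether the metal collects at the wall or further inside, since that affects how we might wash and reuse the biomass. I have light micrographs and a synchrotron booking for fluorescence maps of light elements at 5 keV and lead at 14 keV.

My answer depends on the wall being in the same place in both maps. Drying does not guarantee that, because fixed, dried cells can contract under a 5 keV scan. If I outlined first, wall-bound lead could move inward and pass for accumulation. A substrate landmark would tell me only how far the support had drifted.

So I will measure lead first on every chosen alga, keeping the full spectra. If zinc or another native element already defines the cell, I can stop there. If not, the 5 keV map comes last, at the minimum dwell that gives a readable edge on algae I can spare. I will fit phosphorus as well, since lead's M line contaminates the sulfur peak.

I don't know whether walled algae will contract, and experience varies between labs anyway. I will repeat the micrographs afterwards, measure diameters, and look for distortion along the slow scan axis. Wherever the registered edges differ by more than roughly one beam width, I will draw the boundary from the original micrograph.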